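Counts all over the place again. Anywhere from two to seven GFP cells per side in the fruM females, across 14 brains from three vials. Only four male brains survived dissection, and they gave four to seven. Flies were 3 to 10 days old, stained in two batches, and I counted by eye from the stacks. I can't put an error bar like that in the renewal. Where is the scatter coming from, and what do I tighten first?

My best bet is staining and counting, since even the males range from four to seven, so I'd tighten the counting first. Recount the existing stacks blind, slice by slice in Fiji's Cell Counter, then plot by batch, age, vial and full fru genotype.

Disagreement between recounts points to scoring, a batch shift to staining, and an age trend to reporter accumulation. Large left-right differences in bright brains suggest patchy labeling, especially if FLP is involved, or real variation.

Next round, stain 12 to 15 five-day-old brains per group together, dissecting spare males and adding a nuclear stain to separate touching cells.

If only the females still scatter, partial masculinization is plausible. Check their second fru allele, since fruM/+ may specify only part of a cluster, and fru-FLP is hypomorphic, so it can't replace a deficiency. If fruM/fru4-40 females also fall short, their remaining DsxF becomes a likelier cause. For the renewal, show one dot per brain, averaging the sides, and call the four males preliminary.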